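Dear student,

It is easy to read "these T cells didn't divide" as "these T cells can't attack the tumor". Immunologists who do so lose useful receptors, because killing can proceed without measurable multiplication, which may need signals that the tumor supplies poorly.

Microbiologists stumble similarly when they count copies of a gene by the glow of an adjacent marker. Bacteria can copy the gene and leave the marker out, gaining copies without getting brighter. Both groups are watching an optional accompaniment to what they care about.

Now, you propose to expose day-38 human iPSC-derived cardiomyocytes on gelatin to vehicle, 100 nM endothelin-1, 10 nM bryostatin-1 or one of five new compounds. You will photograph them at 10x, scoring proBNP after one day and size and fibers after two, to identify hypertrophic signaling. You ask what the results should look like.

You too would be watching accompaniments, whose absence can hide a real response. Enlargement is your cell division, and stainable peptide is your glowing marker, so expect to undercount active compounds.

These cells have their own peculiarities, possibly from being flat and immature. Endothelin-1 should increase proBNP staining, yet may leave size unchanged and reduce detected fiber area to about 0.8 times vehicle, with average cytoskeletal staining across the cell roughly a third brighter. Bryostatin-1 may look negative despite raising NPPA and NPPB mRNA two- to fivefold, and so may your compounds.

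Please measure both transcripts for every treatment before calling any inactive. Harvest at 24 hours, normalize to ACTB and 18S, and aim for four or five differentiations. Let qPCR decide, require both controls to register there, and don't reject a plate because its cells failed to enlarge.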